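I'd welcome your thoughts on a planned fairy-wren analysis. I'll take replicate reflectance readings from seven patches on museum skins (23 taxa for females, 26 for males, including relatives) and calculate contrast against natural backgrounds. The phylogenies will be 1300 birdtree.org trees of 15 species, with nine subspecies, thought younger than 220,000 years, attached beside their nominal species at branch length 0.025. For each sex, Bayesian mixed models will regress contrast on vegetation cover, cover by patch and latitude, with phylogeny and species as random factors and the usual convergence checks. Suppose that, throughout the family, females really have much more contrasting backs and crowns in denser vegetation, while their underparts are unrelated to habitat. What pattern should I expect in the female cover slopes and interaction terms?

Let's start with what feeds the slope. Each score measures how far a patch's reflectance lies from the background, and the model asks how that distance changes with cover. Under your supposition, backs and crowns change while underparts on the same birds do not.

We should ask whether the 0.025 branches could create or hide that pattern. On a tree scaled in millions of years, they represent 25,000 years, so subspecies are expected to be nearly identical in their phylogenetic effects. With phylogeny as the only source of variance, differences between them could receive excessive weight. Here, though, residual variance can absorb those differences, and the species term accounts for shared identity. Both 25,000 and 220,000 years are also tiny against a tree many millions of years deep, so the expected correlations change by only roughly a percent. If there were no habitat association, we would expect flat slopes throughout, and such slight reweighting would hardly manufacture a specifically dorsal effect.

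We might also worry about fading in skins. To mimic or erase a large effect, it would have to track habitat and fall mainly on backs and crowns. Some added scatter is much more likely.

So we should expect clearly positive female cover slopes for back and crown, slopes near zero for the underparts, and a supported cover by patch interaction. The printed coefficients depend on coding. With an underpart as reference, the main cover term should be near zero, the back and crown interactions positive, and the other underpart interactions near zero. With back as reference, the main term should be positive, the crown interaction small, and the underpart interactions negative by about enough to cancel it. We get each patch's slope and credible interval by adding the main term and its interaction within each posterior draw.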